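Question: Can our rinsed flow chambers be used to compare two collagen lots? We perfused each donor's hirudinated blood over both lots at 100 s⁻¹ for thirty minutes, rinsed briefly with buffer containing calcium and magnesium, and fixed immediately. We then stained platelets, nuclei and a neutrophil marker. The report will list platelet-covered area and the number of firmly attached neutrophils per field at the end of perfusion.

Yes, they can. Rinsing causes trouble when living neutrophils are tracked afterward. Without flowing blood they slow down and lose their upstream preference, probably because thrombi stop growing and their attractant signal fades. Your cells spent the whole experiment in flowing blood and were fixed straight after the rinse. You are measuring what had attached by then, and washing is appropriate for that endpoint.

Proceed with the standard analysis.

1. Confirm from the run records that both lots had the same coating concentration, rinse rate, rinse duration and fixation. Unequal rinsing can remove different amounts of loosely attached material.
2. Inspect each channel for bubble tracks and stripped patches. Apply the same exclusion rule to both lots.
3. Choose fields at preset positions, away from the inlet, outlet and side walls. Use matching positions in every channel, since deposition can vary along its length.
4. Acquire all images with the same objective, illumination and exposure. Take z-stacks where thick thrombi could hide cells.
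5. Code the files so that the person scoring them does not know the lot.
6. Subtract background and apply one threshold rule to the platelet stain. Calculate percent coverage as 100 times the positive area divided by the field area.
7. Count objects that have both a nucleus and the neutrophil marker. Treat cells on the image border consistently, and divide by field area.
8. Average the fields within each channel, then calculate the difference between lots for each donor. Donors are the independent replicates.
9. Report the mean paired difference and its confidence interval for both measurements, together with the rinse conditions.

Describe the results as platelet coverage and neutrophils retained after thirty minutes of perfusion and a rinse. The chambers you already have answer that question, and the rinse gives you no reason to repeat them.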